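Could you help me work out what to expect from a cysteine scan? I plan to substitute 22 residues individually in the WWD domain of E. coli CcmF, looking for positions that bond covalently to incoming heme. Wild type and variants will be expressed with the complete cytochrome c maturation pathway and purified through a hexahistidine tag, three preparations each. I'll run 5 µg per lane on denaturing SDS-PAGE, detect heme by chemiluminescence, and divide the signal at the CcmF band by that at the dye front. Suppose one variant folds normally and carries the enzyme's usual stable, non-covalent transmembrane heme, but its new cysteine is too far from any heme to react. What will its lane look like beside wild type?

Let's follow the heme into the gel. Both proteins arrive carrying the same non-covalent transmembrane b heme. SDS disrupts its binding site, so most of it runs to the dye front, where its peroxidase activity gives a strong signal. Our distant cysteine adds no bond to hold any back.

Could non-covalent heme stay with CcmF and mimic a crosslink? Some probably will stay, because heme is hydrophobic and large membrane proteins often unfold incompletely in SDS, especially when left unboiled to avoid aggregation. But wild type has that same background. To get a false hit, we would need the substitution to raise retention well beyond the scatter between preparations. With normal folding, normal heme loading and a change outside the transmembrane heme site, we have little reason to expect that. Dividing by the dye-front signal also largely cancels loading differences, provided the front isn't saturated.

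So we should see a lane essentially like wild type, with strong heme signal at the dye front, probably a faint signal at CcmF, and about the same low band-to-front ratio. We score that variant as negative, and look for crosslinking candidates among those whose ratios clearly exceed the wild-type baseline.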